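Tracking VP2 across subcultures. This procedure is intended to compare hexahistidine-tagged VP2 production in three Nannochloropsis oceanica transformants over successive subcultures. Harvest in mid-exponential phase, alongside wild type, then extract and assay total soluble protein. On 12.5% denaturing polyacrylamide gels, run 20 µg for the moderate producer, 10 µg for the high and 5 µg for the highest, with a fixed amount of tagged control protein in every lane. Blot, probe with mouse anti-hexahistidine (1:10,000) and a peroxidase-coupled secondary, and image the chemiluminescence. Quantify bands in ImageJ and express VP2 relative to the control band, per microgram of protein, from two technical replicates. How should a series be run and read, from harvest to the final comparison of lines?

The unequal loads deserve a look, because chemiluminescence can flatten at high signal, and dividing by micrograms would then understate the stronger bands. However, you load less of the lines that make more, which brings the VP2 bands closer together and reduces that error. Loads of 5 to 20 µg are modest, and the control in each lane corrects much of the variation in transfer and detection. It cannot correct saturation, but with unsaturated bands of similar intensity, the remaining bias is unlikely to reorder lines that differ severalfold.

Growth state could also mimic a change in production, since both expression and total protein shift as cultures age. Harvesting consistently in mid-exponential phase largely takes care of that.

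Run the series as planned, harvesting each subculture and wild type at comparable density and the same point in the light cycle. Extract identically, assay soluble protein, and load 20, 10 and 5 µg with a fixed amount from one batch of control protein that resolves from VP2. Use wild type to identify background bands, and choose an exposure in which neither VP2 nor the control saturates. Subtract local background, divide each VP2 band by its own lane's control and then by the micrograms loaded, and average the two replicates. Equal band ratios would, for example, mean relative contents of 1:2:4 for the moderate, high and highest producers. Plot these values against subculture number to compare soluble VP2 between lines, reading a level trace as stable production and a sustained fall as declining production.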